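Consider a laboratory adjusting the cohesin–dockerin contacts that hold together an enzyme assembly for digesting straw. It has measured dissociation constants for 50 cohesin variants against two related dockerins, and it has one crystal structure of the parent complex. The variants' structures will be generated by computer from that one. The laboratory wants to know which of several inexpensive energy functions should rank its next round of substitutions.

Let x be a variant's true structure. A builder returns x + b + e, where b is the error common to its models of that variant and e varies between models. For a score S, the mean over n independent models is roughly

mean score = S(x) + B + noise/√n.

Here B is the score's systematic response to the builder's errors. Raising n shrinks only the last term. Because B differs among variants, it can ruin the correlation even for an accurate S. A close template, minimization and side-chain repair need not remove it. To expose B, we must change the builder, which leads to this procedure.

1. Generate about 20 models per complex, including the parent, with Rosetta and at least one alternative, such as Modeller. Fix the template and subsequent minimization. This comparison matters most, since correlations can differ about twofold.
2. Apply every score, with its own preparation, to each ensemble. Correlate variant averages with ΔG = RT ln Kd.
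3. Plot correlation against n, bootstrapping models for error bars, and build more if it is still rising. Compare pairwise heavy-atom RMSD within ensembles, since narrow sampling is a possible but unproven source of B.
4. Analyze each dockerin before pooling, because partner-dependent offsets in B can even reverse the pooled trend.
5. Estimate the ceiling imposed by the assay. Repeatedly add independent Gaussian experimental error to two copies of the measured ΔG values and correlate them.
6. Select builder and score together by bootstrapping over variants. Verify the choice on withheld variants, since the best of many pairs looks better than it is.

Practical support is limited to one antibody system, so that verification is essential for cohesins. The argument also assumes a conserved binding orientation, and variants that reorient may need docking. Even a good pair will misrank individuals, so take a broad selection to the bench.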